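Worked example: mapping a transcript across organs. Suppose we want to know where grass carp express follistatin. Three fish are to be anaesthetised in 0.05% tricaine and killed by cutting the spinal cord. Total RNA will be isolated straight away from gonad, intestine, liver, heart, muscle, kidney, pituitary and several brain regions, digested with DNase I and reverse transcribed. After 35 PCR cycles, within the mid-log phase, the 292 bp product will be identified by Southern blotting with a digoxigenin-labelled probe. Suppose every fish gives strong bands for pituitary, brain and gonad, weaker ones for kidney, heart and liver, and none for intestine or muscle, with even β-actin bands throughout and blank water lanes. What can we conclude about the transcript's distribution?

Let's walk the tissue from fish to blot and ask what each step could do to it. Tricaine can acidify poorly buffered water and stress the fish, and cutting the cord adds a brief period without normal oxygen supply. To create this map, those steps would have to erase or induce a transcript in particular organs within minutes. With immediate extraction, that is unlikely.

Dissection deserves more thought, because intestine is rich in RNases and degraded RNA could give us a false blank. But we need only a 292-base stretch to survive, and β-actin amplifies evenly. Abundant actin can plateau and hide moderate losses, so it is an imperfect check. Still, wiping out a strong follistatin signal in all three fish would take severe damage, which is unlikely in fresh preparations and especially in muscle. The same reasoning argues against serious RNA loss during DNase treatment or inhibitors carried through extraction.

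Could we have false positives instead? DNase removes genomic template, and the blank intestine, muscle and water lanes argue against general DNA contamination. The probe confirms that the band is follistatin, and stopping in the mid-log phase lets us rank strong against weak signals roughly.

So we can conclude that follistatin mRNA is widely but unevenly distributed. It is most abundant in pituitary, brain and gonad, lower in kidney, heart and liver, and undetectable in intestine and muscle under these conditions. Those blanks allow for trace expression, and the bands do not tell us fold differences, protein levels or which cells make the transcript.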